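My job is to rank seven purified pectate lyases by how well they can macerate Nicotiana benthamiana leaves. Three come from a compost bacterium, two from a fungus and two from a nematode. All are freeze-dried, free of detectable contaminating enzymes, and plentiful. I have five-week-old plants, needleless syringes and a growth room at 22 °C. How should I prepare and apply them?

Stray wall-degrading enzymes would normally be my first concern, but these preparations have none detectable. The mixed ancestry matters more, because it would be so easy to give everything one default treatment. Candidates with different optima would then be working at different fractions of their capacity, and I'd mistake closeness to the default for quality. In mass spectrometry, some highly charged peptides give their best fragments at about half the standard collision energy, so they look poor until someone sweeps low enough.

For me the default would be whatever I dissolve the powders in. Lyase optima range from strongly acidic to alkaline, and the infiltration pH can make the difference between a collapsed patch and faint yellowing. One buffer would push the ill-suited enzymes down my list. Their origins won't reliably tell me which those are, so I need a wide sweep too.

I'll add 10 µL of desalted enzyme to 190 µL of 0.2% polygalacturonate with 0.1 mM calcium chloride, in overlapping 50 mM buffers from pH 3.8 to 10, and follow absorbance at 235 nm. Each enzyme will then be dialyzed at its best pH, or the nearest that it tolerates, without phosphate. I'll infiltrate 0.4 mg/mL with equal calcium, beside that enzyme's final dialysate, and score against this control at five hours and daily for a week.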